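A tumour from a mouse fed fish oil may leak fluid when cut. After treatment with a lipid-metabolism inhibitor, it can contain fewer living cancer cells yet measure the same across, probably because liquid and dead tissue take up the room. Any gross measure can hold steady in this way while the component it supposedly tracks declines.

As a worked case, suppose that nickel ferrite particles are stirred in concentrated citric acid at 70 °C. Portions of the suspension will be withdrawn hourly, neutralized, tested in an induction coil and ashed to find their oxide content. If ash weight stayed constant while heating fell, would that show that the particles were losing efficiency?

Ash corresponds to tumour size, and magnetic cores to living cells. Metal etched from a core remains in the liquid and still ends up in the crucible. With plain iron oxide, warm citric acid commonly moves about half the iron into species that hardly heat. Nickel ferrite may resist better, but until that is checked, a loss of core mass could be mistaken for a loss of efficiency.

Heating should therefore be expressed per gram of magnetic material in each portion. Obtain the frozen fluid's spontaneous moment by extrapolating background-corrected high-field data to zero field, and divide by the specific magnetization of bare nickel ferrite of the same size. Compare the result with the ash weight. If lost core mass is the whole explanation, the magnetic share should fall while power per magnetic gram stays level.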